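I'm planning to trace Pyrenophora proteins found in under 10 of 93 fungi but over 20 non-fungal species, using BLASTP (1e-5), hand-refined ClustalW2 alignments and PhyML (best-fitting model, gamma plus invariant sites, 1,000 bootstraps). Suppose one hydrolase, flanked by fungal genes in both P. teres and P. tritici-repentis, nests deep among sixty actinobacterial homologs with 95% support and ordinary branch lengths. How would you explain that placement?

The first alternative I'd weigh is a reconstruction artefact, since you are using one alignment and one tree method, and bootstraps can support a systematic error. Saturated sites or unusual composition can pull sequences together, but this chiefly affects long branches and weak, deep splits. As a rough illustration, 300 aligned residues and branches of 0.1 to 0.3 substitutions per site give 30 to 90 changes per branch, well short of general saturation. Your branches are ordinary, and moving the hydrolase outside sixty actinobacterial homologs would mean crossing several nodes. Another method might change its nearest neighbour, but is unlikely to undo the nesting.

Contamination would require the same bacterial gene to be misassembled among fungal genes in two separate genomes, which is remote. Ancient inheritance followed by loss also fits poorly. It needs many losses over well above a billion years, and should still leave the fungal copies outside the actinobacterial radiation.

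I would explain the placement as horizontal transfer from an actinobacterium into the fungal lineage, most likely once, before P. teres and P. tritici-repentis diverged. The nesting gives the direction, and the flanking genes show that it resides in the fungal genomes. The two copies should be sisters, and any homologs in related fungi would help date the event and show whether it arrived through another fungus. The tree does not identify the exact donor species or establish a role in cereal infection.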